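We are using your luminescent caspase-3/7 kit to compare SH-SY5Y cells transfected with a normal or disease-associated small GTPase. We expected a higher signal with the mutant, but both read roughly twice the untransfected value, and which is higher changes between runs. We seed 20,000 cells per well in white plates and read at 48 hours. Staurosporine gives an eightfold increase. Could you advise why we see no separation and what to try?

Most likely, transfection stress is causing the twofold rise and masking any difference. Your staurosporine response shows that the assay works.

Please run reagent-only and empty-vector controls. If either also doubles the signal, halve the DNA and reagent, use endotoxin-free plasmid and change the medium after four to six hours. If both stay low, GTPase overexpression is probably responsible, so titrate both constructs down.

SH-SY5Y cells also transfect poorly, so check efficiency with GFP and confirm equal expression by blot. Then try 10,000 cells per well at 24, 48 and 72 hours, normalising to viability in parallel wells.

If efficiency is below about 30%, score cleaved caspase-3 staining in transfected cells only. If they still match, try serum withdrawal, as the mutant may only sensitise cells or may not affect apoptosis.

If both remain above empty vector, an abundant paralogue might be adding enough activity to make wild type toxic too. If your cells express one, compare all three plasmids with and without its knockdown, looking for mutant-only toxicity.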